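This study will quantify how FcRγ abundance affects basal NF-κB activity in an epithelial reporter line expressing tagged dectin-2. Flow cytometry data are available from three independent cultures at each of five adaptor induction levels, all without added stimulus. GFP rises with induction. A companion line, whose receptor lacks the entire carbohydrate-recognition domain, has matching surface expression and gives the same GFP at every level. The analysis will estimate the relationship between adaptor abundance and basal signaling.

The baseline will be analyzed as overexpression-associated activity that is independent of glycan binding by dectin-2. Extra adaptor can expose a lectin's weak recognition of cellular or serum glycans, in which case untreated wells are really stimulated wells. That mechanism requires the receptor's binding domain. Because removing the domain leaves the signal unchanged at matched surface expression, no sugar competition arm is needed.

We will gate live single cells identically in all samples and calculate mean GFP for each culture. The uninduced value from the same line and run will be subtracted to give the increase associated with adaptor induction. Independent cultures will serve as the units of replication.

We will then regress this increase on measured FcRγ abundance, including run and receptor construct as factors. Residual plots will be used to decide whether a straight line is adequate or a saturating curve is required. The report will give the fitted relationship with 95% confidence intervals and show the individual cultures for both constructs. Conclusions will be restricted to this host line and the expression range tested.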